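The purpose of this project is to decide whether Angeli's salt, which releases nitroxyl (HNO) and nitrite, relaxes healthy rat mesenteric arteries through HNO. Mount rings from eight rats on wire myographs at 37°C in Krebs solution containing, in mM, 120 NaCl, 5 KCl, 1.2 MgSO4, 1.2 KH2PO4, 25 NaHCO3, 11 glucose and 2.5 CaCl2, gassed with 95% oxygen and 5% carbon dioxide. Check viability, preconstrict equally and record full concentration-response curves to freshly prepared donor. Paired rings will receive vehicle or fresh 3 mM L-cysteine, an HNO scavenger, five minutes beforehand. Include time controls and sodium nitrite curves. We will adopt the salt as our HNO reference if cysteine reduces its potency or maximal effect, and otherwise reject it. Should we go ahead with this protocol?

Angeli's salt decomposes with a half-life of two to three minutes at 37°C, so your result depends on what happens to its products between the bath and the artery. Nitrite is a much weaker dilator in oxygenated solution, and your nitrite curves cover it. Fading tone is covered by the time controls. Donor decay and HNO dimerisation will lower apparent potency, but should not erase a difference between paired rings.

The buffer is a greater concern because it contains no metal chelator. Ordinary salts and water carry trace copper and iron, and copper(II) oxidises HNO to nitric oxide. With 95% oxygen continually reoxidising the metal, a trace can turn over repeatedly. Some of the relaxation in your vehicle rings could therefore come from nitric oxide made in the bath.

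Cysteine enters the same chemistry. Those metals catalyse its oxidation, producing cystine and peroxide. Much of a 3 mM dose should survive five minutes, though it keeps reacting throughout the curve. More importantly, cysteine does not block nitric oxide responses and can enhance or prolong them, partly through S-nitrosocysteine, itself a potent dilator. It could thus remove the HNO contribution while amplifying whatever nitric oxide still forms. Millimolar thiol may capture HNO fast enough to win that competition, but if the effects offset, you would see little shift and reject a good donor because of your buffer. Neither nitrite curves nor time controls would reveal this, and eight rats would simply repeat the bias.

I would go ahead only after adding a chelator, about 25 to 30 µM EDTA, to the Krebs solution in every bath. That is ample for trace metals and binds only about one percent of your calcium. Also include rings treated with the nitric oxide scavenger carboxy-PTIO, which should leave an HNO response largely intact. I am confident of the chemistry, though unsure how much metal your solutions carry, and a negative cysteine result from the present recipe would not justify rejecting the salt.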